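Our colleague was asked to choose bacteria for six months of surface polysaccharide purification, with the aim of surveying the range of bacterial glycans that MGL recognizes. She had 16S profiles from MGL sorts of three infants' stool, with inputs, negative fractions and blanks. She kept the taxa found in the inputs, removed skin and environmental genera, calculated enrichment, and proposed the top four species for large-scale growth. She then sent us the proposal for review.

Most people would begin with the same filter and ranking, and the input filter does protect the scores. However, the chemistry can only find glycans on the organisms chosen now. Binders too scarce to detect before sorting have been removed, as have any intact contaminants that MGL recognized. Either could supply a useful ligand.

She should keep f × p / u (positive event fraction times sorted abundance over input abundance) for well-measured taxa. She should then recover variants absent from the inputs but recurring in the infants' positive fractions, and leave them unscored. Similar levels in blanks or cell-matched negative fractions count against a variant, whereas habitat alone does not.

Before scaling up, she should grow small cultures from both groups, covering each species a variant matches. Nobody can reliably predict which group will deliver. She should titrate MGL by flow cytometry, include unstained and antibody-only controls, and purify from cultures inhibited by both 100 mM GalNAc and 10 mM EGTA, tested separately. Describing a recovered organism's polysaccharide as an infant gut glycan would require independent evidence of residence.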